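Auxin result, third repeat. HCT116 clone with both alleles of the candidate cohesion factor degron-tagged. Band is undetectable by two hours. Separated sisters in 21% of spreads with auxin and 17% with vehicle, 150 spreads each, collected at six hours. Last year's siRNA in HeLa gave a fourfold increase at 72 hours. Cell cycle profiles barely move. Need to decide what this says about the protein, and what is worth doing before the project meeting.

My best bet is that the vehicle cells are already partly defective. Parental HCT116 should show only a few percent separated sisters, so 17% is the number to explain. The rise to 21% is within sampling noise at 150 spreads, but with that baseline I can't conclude that the protein is dispensable.

The candidates, likeliest first, are these:

1. The protein is degraded without auxin, which is common with wild-type OsTIR1. Auxinole should raise its level, and the lasting fix is OsTIR1(F74G) with about 1 µM 5-Ph-IAA. If I'm already using that system, the tag becomes the leading suspect.
2. The tag impairs function or expression, in which case I need to move it to the other terminus.
3. The spreads or this clone have a high background. Harsh hypotonic treatment and long arrests inflate separation, so I'll limit colcemid to an hour or two, count only split centromeres and try a second clone.
4. Six hours is too short. Most cells reaching mitosis were in late S or G2 when the protein disappeared, so I would miss a role in establishing cohesion. That wouldn't explain the baseline, but could hide a further effect.

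Before the meeting, I'll score blinded spreads from untagged cells, the TIR1 parent and the clone, with and without auxin, at 6 and 24 hours. I'll also blot the untreated clone against a parental dilution series, using an antibody to the protein itself.

If the parents also score near 17%, I'll fix the preparation or scoring. If they are clean, low protein that recovers with auxinole points to basal degradation, while normal levels point to the tag or clone. Rescue with untagged cDNA would tie the baseline defect to this protein.

If a line with a clean baseline still shows nothing after a full S phase, I'll test the HeLa result with an siRNA-resistant rescue. For now, I'll report that depletion works, but the high control leaves the protein's role unresolved.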